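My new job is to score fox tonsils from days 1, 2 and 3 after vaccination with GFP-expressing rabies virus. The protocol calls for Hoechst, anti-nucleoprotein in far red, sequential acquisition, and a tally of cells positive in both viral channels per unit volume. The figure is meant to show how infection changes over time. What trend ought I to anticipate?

Bleed-through is the standard objection to double labelling, but well-separated dyes imaged sequentially take care of it.

What bothers me is demanding agreement between two markers as the infection ages. If one accumulates and the other dwindles, a requirement that costs nothing at first later rejects real cases.

Here nucleoprotein accumulates, while GFP probably gets lost faster. They coincide on day 1, and from day 2 some cells stain strongly without being green. I therefore expect a sound first point followed by low ones, which could pass for clearance. If a fraction f of stained cells lacks GFP, I'll capture only 1 − f, and I have no established value of f to correct with.

I'll amend the protocol so that cytoplasmic nucleoprotein above control levels is enough to call a nucleated cell infected. I'll find foci in far red, measure GFP last, and work out f per animal and day. The figure will show nucleoprotein-based density, with the green counts alongside.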